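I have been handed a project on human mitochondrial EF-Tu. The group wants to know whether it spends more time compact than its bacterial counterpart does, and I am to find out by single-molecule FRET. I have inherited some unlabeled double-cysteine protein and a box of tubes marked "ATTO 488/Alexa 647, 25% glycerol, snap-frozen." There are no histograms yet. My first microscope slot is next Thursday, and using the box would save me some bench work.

The words "snap-frozen" on an already labeled sample catch my attention. With these dyes, EF-Tu can gain a population at efficiency 0.9–1 after thawing, and glycerol does not reliably prevent it. If I simply used the box, I might report a storage effect as a difference between species. The observation covers one protein and dye pair, so I must test whether it extends to mine.

I will label just before Thursday and keep the working portion dark on ice. The bacterial comparison needs the same treatment. After nucleotide equilibration, I will record replicate references with GDP and with a nonhydrolyzable GTP analog. GDP should be the more revealing control, provided this version is also mostly open with it.

For any tube I thaw, I will select doubly labeled molecules and compare the GDP fraction above 0.9 with my reference. An excess beyond fresh replicate scatter means I label again. Since unfrozen shelf life is unknown, that control will start every session. If thawed samples repeatedly match fresh ones, freezing becomes reasonable for this protein.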